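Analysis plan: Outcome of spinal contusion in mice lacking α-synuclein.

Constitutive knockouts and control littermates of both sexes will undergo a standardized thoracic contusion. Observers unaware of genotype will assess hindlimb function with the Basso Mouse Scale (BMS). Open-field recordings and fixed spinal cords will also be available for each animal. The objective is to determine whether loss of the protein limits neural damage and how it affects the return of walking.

Untreated scores alone cannot meet this objective. Knockouts may fall some two points behind despite greater axon sparing, probably because injury increases reliance on descending dopamine. Neither normal activity nor normal sham performance excludes this. We will therefore test reversibility with a direct receptor agonist.

1. Recovery curves will contain only drug-free scores, collected before surgery, on days 1 and 3, and weekly from day 7.
2. Each genotype will be randomized to vehicle or the D1/D5 agonist SKF-81297, given intraperitoneally at 1 mg/kg after scoring on days 7 and 14. If the injury differs from a 75 kdyn contusion, we will first pilot 0.1 to 2 mg/kg.
3. The same blinded observers will rescore at 15 minutes and record whether plantar stepping (BMS of at least 4) is achieved.
4. Movement time will be measured over 10 minutes with and without drug.
5. The principal challenge outcome will be post-injection minus pre-injection BMS. We will test its genotype-by-treatment interaction, accounting for repeated measurements.
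6. Neuroprotection will be assessed separately, by sex, from axon and neuron counts extending about 600 µm from the epicentre. Spared white matter area alone can miss differences.

Transient improvement limited to agonist-treated knockouts, without increased movement time, will be taken to suggest inadequate drive to surviving circuits. Similar improvement across genotypes will suggest nonspecific facilitation. Absence of improvement will leave structural damage, insufficient dosing and other transmitter deficits open.

The challenge has had little validation. Vehicle groups will check for retesting and lasting drug effects. Because controls that already step may have less room to improve, we will include controls with comparably low scores where feasible. Rescue will not be presented as proof of dopamine deficiency. Conclusions will not be extended to partial knockdown or milder injury, and therapeutic claims will await temporary suppression after injury.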